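A psychologist would naturally assume that a nature video leaves control participants unchanged. Watching alone in dim light, however, makes people feel somewhat detached. A procedure designed to cause detachment, such as mirror gazing, then appears less powerful than it is.

A cell biologist might equally trust a collagen droplet with the same attractant concentration added inside and outside. Immune cells can still creep outward, perhaps because collagen holds some attractant, and subtracting this understates directed movement. Each control travels partway with the treatment.

**Exercise**

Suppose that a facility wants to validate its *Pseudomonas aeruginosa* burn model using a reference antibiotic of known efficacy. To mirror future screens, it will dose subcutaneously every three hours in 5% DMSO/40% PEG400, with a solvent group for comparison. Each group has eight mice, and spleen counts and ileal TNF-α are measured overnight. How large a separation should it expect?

**Solution**

The benchmark depends on a comparator that is heavily exposed too, and whatever that exposure achieves is lost from the difference. Solvent corresponds to video or uniform attractant, and milder infection to detachment or drift. Expect a narrower separation than the antibiotic's reputation suggests, though the amount can't be predicted. A sound model might be rejected as insensitive.

The particular facts are that 40% PEG400 arrests *P. aeruginosa*, and that the mixture can lower organ counts and inflammation without local application. Matching solvents cannot reopen that window. The facility should select its standard vehicle for inactivity ahead of dissolving power. It should try 10–20% w/v aqueous sulfobutylether-β-cyclodextrin, examine growth curves, and pilot it against saline in infected mice, then validate the model with both controls.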